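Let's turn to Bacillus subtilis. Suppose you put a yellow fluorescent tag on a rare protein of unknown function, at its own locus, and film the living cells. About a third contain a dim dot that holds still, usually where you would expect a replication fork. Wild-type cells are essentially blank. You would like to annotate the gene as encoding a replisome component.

Notice that your only comparison strain makes no fluorescent protein. Free tag can itself give motionless dots, at plausible fork positions, in something like a third of cells. That could be your whole result. The evidence is mixed and may not transfer between species, so check: express the tag alone from this gene's promoter and translation signals. Only a reproducible excess over that strain suggests binding. Then ask whether the excess disappears in non-replicating cells, and image subunits of known copy number to learn how few molecules you could have seen.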